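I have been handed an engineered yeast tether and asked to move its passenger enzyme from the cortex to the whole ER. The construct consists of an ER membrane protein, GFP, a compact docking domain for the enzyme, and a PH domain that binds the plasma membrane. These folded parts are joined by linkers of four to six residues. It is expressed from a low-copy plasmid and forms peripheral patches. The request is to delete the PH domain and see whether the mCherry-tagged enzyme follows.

I will make the simple deletion, as requested. I would hesitate if the cut left a long disordered linker hanging from the ER. Yeast Ist2 is like that: without its plasma-membrane-binding end it can mislocalize and appear to aggregate, and a substitute anchor rescues it, apparently because its tail needs holding at both ends. Reports on that are mixed between labs, so it is something to check by imaging. My construct, however, is a row of folded domains with only a few residues between them. Deleting the last domain frees no long tail, so I have no reason to design a graft or add another anchor.

My steps are these.

1. I will put a stop codon after the docking domain, keep the promoter, vector and GFP unchanged, and sequence the plasmid.

2. I will transform the deletion and the parent into the same strain and take several transformants of each.

3. I will image them side by side with an ER marker, using identical settings. The parent should give peripheral patches. General ER targeting should include a ring around the nucleus as well as cortical signal. As with any new construct, recurring faint signal or stray dots would send me back to the design.

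4. I will image the enzyme separately, because a correctly placed docking protein does not guarantee recruitment. A version with a mutated docking site will show me how the unbound enzyme looks.

5. I will measure enzyme activity with the parent, the deletion and the docking mutant, so that I do not confuse a change in position with a loss of activity.

If the enzyme appears on the nuclear ring only when the docking site is intact, I will report that it has been moved to the general ER and pass the strain on.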